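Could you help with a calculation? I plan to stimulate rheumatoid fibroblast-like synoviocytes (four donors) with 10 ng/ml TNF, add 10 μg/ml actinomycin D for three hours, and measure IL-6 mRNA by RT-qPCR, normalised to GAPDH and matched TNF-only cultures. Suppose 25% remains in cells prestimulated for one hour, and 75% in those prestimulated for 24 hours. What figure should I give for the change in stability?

What we physically measure is IL-6 mRNA relative to GAPDH, divided by the same ratio without actinomycin. Assuming first-order decay, the rate constant is minus the natural log of the fraction remaining, divided by three hours. That gives us 0.46 per hour for 25% and 0.096 per hour for 75%.

Could we see 75% with no stabilisation, just transcription escaping the drug? Starting near steady state with the faster decay rate, we would need about two thirds of synthesis to continue. Actinomycin D at 10 μg/ml is well above what is needed to block polymerase II, so that much escape is implausible.

GAPDH also decays, making both measurements look slightly more stable. If we give it a rough half-life of 24 hours, we add 0.03 per hour to each rate, and their ratio moves from 4.8 to about 3.9. That trims the figure but leaves the finding intact.

We also need the TNF-only culture to represent the level when the drug went in. If it is harvested at that moment, it does. If it is harvested three hours later, any change in IL-6 meanwhile enters our denominator, especially early in induction. A doubling between one and four hours would make a true 50% look like 25%, so we should collect the matched cultures at one and 24 hours.

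With that baseline, we can report a roughly fivefold increase in apparent IL-6 mRNA half-life relative to GAPDH, from 1.5 hours to about 7.2 hours (4.8-fold). The threefold ratio of 75% to 25% describes only the fraction remaining at this chase time. We should give those percentages too, because the longer half-life is extrapolated beyond the chase: 70% or 80% remaining would give about six or nine hours.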